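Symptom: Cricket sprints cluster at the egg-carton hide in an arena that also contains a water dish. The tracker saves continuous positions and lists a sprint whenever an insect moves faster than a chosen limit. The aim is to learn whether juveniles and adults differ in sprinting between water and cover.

Likely cause: The listed sprint may be just the final rush of a longer trip, with the departure from the dish too slow to register.

Fix: Take the path from about one second before each sprint until one second after, and reassign it to hide, dish, both or neither. Compare ages under the old and new labels, using the new ones for conclusions about routes. Keep the original boundaries for speed and duration. The best margin for crickets is uncertain, so inspect footage and try half and double.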